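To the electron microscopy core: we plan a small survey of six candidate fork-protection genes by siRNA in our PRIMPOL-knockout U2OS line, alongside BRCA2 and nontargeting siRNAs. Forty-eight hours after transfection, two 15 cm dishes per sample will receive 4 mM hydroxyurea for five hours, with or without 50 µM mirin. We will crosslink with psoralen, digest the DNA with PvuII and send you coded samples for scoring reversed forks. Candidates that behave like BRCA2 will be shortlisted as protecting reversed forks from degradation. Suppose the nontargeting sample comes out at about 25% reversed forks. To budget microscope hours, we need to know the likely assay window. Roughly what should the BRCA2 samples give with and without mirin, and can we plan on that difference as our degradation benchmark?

We expect BRCA2 depletion to lower the count because forks still reverse, but their regressed arms lack stable RAD51 protection and are resected by MRE11 and its partners until we no longer recognize a four-way junction. Five hours in 4 mM hydroxyurea is a standard condition for this, and 50 µM mirin normally prevents most of the loss.

Could the PRIMPOL knockout change that? Repriming competes with reversal, so removing it should, if anything, send more forks toward reversal, and degradation of the regressed arm does not require PRIMPOL. A control at 25% also tells us that there is plenty of substrate. Could BRCA2 depletion instead prevent reversal, leaving mirin nothing to rescue? That would worry us with RAD51 depletion, but RAD51's role in reversal is largely independent of BRCA2.

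We might also wonder whether knockdown leaves too few cells in S phase. At 48 hours that effect should be modest, and since we score a fraction of the forks found, it would mainly lengthen the search. Psoralen crosslinking and PvuII digestion are routine and shared by all samples. Incomplete knockdown could narrow the window, however, and is cheap to exclude before using the microscope.

Taking a roughly twofold loss as typical, we would be comparing about 12% with 25%. With 200 forks per condition, that 13 point difference has a counting error of about 4 points (one standard error), enough to shortlist candidates resembling BRCA2, though not to resolve weak ones.

So we can plan on about 10 to 15% without mirin and 20 to 25% with it, and use that difference as the benchmark. We can be confident of the direction and moderately confident of the size. Let us budget about 200 forks per condition across three independent experiments, and confirm BRCA2 depletion by western blot before the samples are sent.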